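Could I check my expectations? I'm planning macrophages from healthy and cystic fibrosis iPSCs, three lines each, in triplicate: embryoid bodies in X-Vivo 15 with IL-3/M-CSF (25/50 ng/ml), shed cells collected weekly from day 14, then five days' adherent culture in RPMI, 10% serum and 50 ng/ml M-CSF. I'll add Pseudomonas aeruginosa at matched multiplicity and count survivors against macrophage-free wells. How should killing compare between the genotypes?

Let's follow one cell through. It is shed into medium containing IL-3 and M-CSF, floats for up to a week until we collect it, then settles on plastic and spends five days in serum and M-CSF. By then we should have a phagocytic macrophage. Is it still meaningfully a cystic fibrosis cell, having never met thick mucus or an inflamed airway? It lacks that conditioning, but it carries the mutation, and nothing we have fed it should restore CFTR. Macrophages express little CFTR, yet its loss is associated with poorer bacterial uptake and killing, so we should retain a partial, intrinsic defect.

Could its history swamp that defect? Early and late harvests can differ in maturity, and some cells will detach during medium changes. To mislead us, those differences would have to track genotype across three lines each. The shared five-day maturation should narrow them, so with comparable harvests and multiplicity based on attached cells, I'd expect mainly scatter.

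Now we add Pseudomonas. Within minutes our cell starts engulfing, and over the next few hours it kills what it has taken up. Meanwhile, uneaten bacteria double roughly every 30 to 60 minutes. A heavy inoculum left overnight would overwhelm both genotypes, but over a few hours at modest multiplicity our cell should still be working. The macrophage-free wells, in the same antibiotic-free medium, tell us how much growth to allow for.

So we should expect healthy macrophages to reduce viable counts relative to the macrophage-free wells, and cystic fibrosis macrophages to reduce them less, leaving more survivors. The likeliest result is a moderate impairment with some killing preserved, and individual lines may overlap. If we count supernatant and cell lysate together, we are measuring net clearance, which combines uptake and intracellular killing, and the plan suits that comparison.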